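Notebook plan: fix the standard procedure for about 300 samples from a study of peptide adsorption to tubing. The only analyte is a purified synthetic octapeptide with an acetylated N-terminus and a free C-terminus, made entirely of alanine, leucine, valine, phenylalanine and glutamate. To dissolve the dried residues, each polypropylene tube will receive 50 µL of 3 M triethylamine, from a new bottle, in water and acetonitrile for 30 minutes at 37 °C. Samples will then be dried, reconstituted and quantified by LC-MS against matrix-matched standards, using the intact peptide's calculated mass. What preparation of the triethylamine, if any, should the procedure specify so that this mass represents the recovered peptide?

At 3 M we are adding 150 micromoles of triethylamine per tube, so even a trace impurity could outnumber the peptide. The plausible ones are diethylamine, acetaldehyde and oxidation products such as the N-oxide or peroxides. A new bottle should hold little of these, but the more useful question is whether our peptide offers them anything to react with.

Acetaldehyde would form adducts at a free amine, yet our N-terminus is acetylated and we have no lysine. We also lack cysteine, histidine and tryptophan. Mild oxidants would find no methionine, and phenylalanine needs much harsher chemistry. Diethylamine can form salts with the glutamate and terminal carboxyl groups, but it will not make amides in an aqueous mixture without activation. Distillation or scavenging would therefore remove compounds that have no realistic route to changing our mass.

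Then we have the base itself. Half an hour at 37 °C is mild for ordinary peptide bonds and for the acetyl group. We have no asparagine or glutamine to deamidate, no aspartate to rearrange readily, and no serine to eliminate. Pyroglutamate formation needs a free N-terminal amine, and any slight epimerisation would leave the mass unchanged. Acetonitrile can slowly hydrolyse in base, but its products will not modify this sequence under these conditions.

Finally, some triethylammonium may survive drying as a counterion and suppress ionisation, and the polypropylene may release additives. The salt dissociates on reconstitution and chromatography, and our matrix-matched standards account for the shared background. Purifying the amine would not change either effect.

We will specify triethylamine as supplied from the new bottle, with no purification or other pretreatment, and run the procedure as written. We can be confident that the calculated intact mass will represent the recovered peptide.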